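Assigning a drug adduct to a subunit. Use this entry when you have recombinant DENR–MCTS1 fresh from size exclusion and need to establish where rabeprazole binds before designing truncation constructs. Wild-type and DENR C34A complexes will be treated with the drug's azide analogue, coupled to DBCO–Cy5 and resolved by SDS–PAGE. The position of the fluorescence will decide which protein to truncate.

The adduct is a disulfide, and this complex has free thiols besides its zinc ligands. Leaving them unblocked yields weak, spread-out DENR fluorescence plus MCTS1 signal, likely through disulfide exchange.

1. **Deliver 2 µM probe together with at least 1 mM N-ethylmaleimide (NEM).** Despite the expected competition, the zinc site still labels. DENR gains intensity and definition while MCTS1 dims, by amounts not yet measured.
2. **Allow 10 minutes at room temperature.** This suffices, though longer may also be acceptable.
3. **Click for 2 hours with 1 µM DBCO–Cy5, and load without reductant.** Reduction would detach the label.
4. **Add lanes with NEM given first, given just after labelling, and withheld.** Early addition has no proven edge over a quick quench.
5. **Repeat each condition with dye alone.** Thiols take up this dye directly, which can mimic binding.
6. **Check C34A.** Labelling of the zinc site should almost disappear in this zinc-deficient mutant.

Base the assignment on the early-NEM lanes if they are brighter and cleaner, and on the promptly quenched lanes otherwise.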